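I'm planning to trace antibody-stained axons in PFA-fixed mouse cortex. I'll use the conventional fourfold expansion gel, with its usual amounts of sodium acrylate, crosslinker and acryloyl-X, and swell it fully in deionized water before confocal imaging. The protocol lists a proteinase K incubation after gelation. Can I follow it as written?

Yes. Digestion becomes dispensable when lightly anchored mouse brain is expanded only about twofold in a high-acrylamide, low-acrylate gel. Even then, results vary between labs, and a spare section should be checked.

You are going to fourfold with much more acrylate, crosslinker and anchor. In that kind of recipe, unsoftened brain typically cracks or deforms in water, which would spoil your tracing. Stain, anchor and polymerize as usual, digest for the full stated time, and then wash in water until the gel stops growing. Keep the proteinase K.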